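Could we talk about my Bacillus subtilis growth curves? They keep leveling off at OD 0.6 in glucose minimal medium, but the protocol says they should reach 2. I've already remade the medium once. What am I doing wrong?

My best bet is that the recipe runs short of something, probably trace metals or a required amino acid, which remaking it wouldn't fix. First, though, read a fivefold dilution in a 1 cm cuvette. If you've been using a plate reader, its short light path could explain most of the gap.

If the plateau is real, split a stalled culture, leave one portion alone and test these separately:

1. Add about 10 µM manganese and 50 µM freshly prepared iron with citrate. Plain M9 lacks both metals, and B. subtilis needs them.

2. Add any required amino acids at 50 mg/L. Strain 168 needs tryptophan, and old stocks degrade in light.

3. Add 0.4% glucose to one portion and 15 mM ammonium chloride to another, in case a stock or calculation is wrong.

4. Shake a portion at 220 rpm in a flask only one-tenth full, since poor aeration stalls this species.

Whichever resumes growth within a few hours identifies your fix. Check the spent medium's pH too, and if it's below about 6, add 50 mM MOPS at pH 7 next time.

If nothing helps, restreak from the freezer and inoculate from an exponential preculture. Adding 0.05% casamino acids often helps if your experiment allows it, but won't supply tryptophan.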